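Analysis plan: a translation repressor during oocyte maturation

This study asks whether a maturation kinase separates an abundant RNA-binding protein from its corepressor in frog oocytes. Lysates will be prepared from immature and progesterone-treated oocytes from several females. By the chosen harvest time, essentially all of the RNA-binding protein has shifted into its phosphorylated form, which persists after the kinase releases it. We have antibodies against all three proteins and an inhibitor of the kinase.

The conventional design precipitates one subunit and blots for the other, and its weakness is that it averages over the whole cell. When remodeling is restricted to a kinase-bound fraction f, and a proportion d of that fraction dissociates, the signal declines by only about f × d. A very small f then calls for using the kinase as bait.

That restriction does not apply here. Essentially every substrate molecule has been phosphorylated by harvest and stays so after release. Any separation caused by this modification will have accumulated in the bulk population, which a kinase pulldown would largely miss. We will therefore use the RNA-binding protein as bait.

1. Equal numbers of oocytes will be lysed with phosphatase inhibitors, in a buffer that preserves the complex from immature oocytes. An aliquot will be retained as input.
2. The bait will be precipitated with an antibody verified to recover both of its forms equally. Matched IgG samples will define background.
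3. Inputs and eluates will be blotted for both subunits within the linear range of detection. Inputs will confirm the mobility shift and reveal any degradation of the corepressor.
4. For each eluate, the background-corrected corepressor signal will be divided by the bait signal. Treated and immature ratios will be paired by female, and the mean log fold change reported with its confidence interval.
5. The comparison will be repeated with the inhibitor to test dependence on kinase activity, recognizing that blocking maturation could also affect the complex indirectly.

A reduced ratio with stable inputs will be read as weakened association. An unchanged ratio with a narrow interval will count as evidence that this phosphorylation does not substantially separate the subunits under our extraction conditions.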